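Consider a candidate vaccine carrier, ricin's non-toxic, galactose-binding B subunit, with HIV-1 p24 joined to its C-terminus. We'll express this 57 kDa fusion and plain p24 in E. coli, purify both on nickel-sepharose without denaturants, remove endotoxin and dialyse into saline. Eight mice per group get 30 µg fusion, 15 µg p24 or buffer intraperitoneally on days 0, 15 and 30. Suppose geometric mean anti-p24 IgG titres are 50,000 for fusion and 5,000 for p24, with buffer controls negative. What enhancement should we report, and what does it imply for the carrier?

Let's follow the protein from the bacterium to the titre. The B subunit normally has disulfide bonds and glycans, and in E. coli some of it may misfold, with or without p24 attached. Grossly misfolded material mostly stays in the pellet, since we purify without denaturants. Nickel then selects for the tag, so soluble but inactive protein could come through. However, the glycans aren't essential for sugar binding, and a partner at the terminus need not cover the binding sites. Partial loss of activity is plausible, but it would tend to weaken a lectin-driven effect. Complete loss would change our explanation, perhaps to added T-cell help or aggregation, while leaving the measured enhancement intact.

Next, endotoxin removal takes out the obvious contaminating adjuvant, and both it and dialysis can lose protein, so we set doses from the final preparations. Do the mice get equal antigen? Thirty micrograms of a 57 kDa fusion is about 0.53 nmol, while 15 µg of p24 is about 0.6 nmol. These are closely matched, with the fusion group getting slightly less, so dose cannot explain a tenfold advantage.

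In the mouse, the fusion will raise antibodies to both partners, but those against the carrier won't register on p24. Antibodies to a shared tag could register, although they are unlikely to supply the 90% of the signal needed to explain the difference. The negative buffer group shows that background is low.

We report a tenfold higher geometric mean anti-p24 IgG titre, 50,000 against 5,000, with its confidence interval, at approximately equimolar antigen doses. This supports the B subunit as an effective carrier for p24 given intraperitoneally to mice. Attributing the gain specifically to galactose binding would need a binding assay and a non-binding comparator, and the titres alone don't establish mucosal immunity or protection.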